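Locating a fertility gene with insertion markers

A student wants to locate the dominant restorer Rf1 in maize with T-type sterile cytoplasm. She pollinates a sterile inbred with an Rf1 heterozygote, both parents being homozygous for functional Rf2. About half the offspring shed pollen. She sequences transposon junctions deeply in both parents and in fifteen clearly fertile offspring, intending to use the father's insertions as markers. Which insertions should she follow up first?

She should begin with the paternal insertions shared by all fifteen plants.

That requirement would be risky when cloning a loss-of-function restorer in S-type cytoplasm. There, each pollen grain must carry a restorer to function, and mutations at many loci will serve. Every pollination selects for fresh mutations, so an occasional fertile offspring lacks the original allele.

This family has T cytoplasm, in which restoration depends on the genotype of the plant bearing the tassel. The heterozygous father makes functional pollen both with and without Rf1, as the sterile half of his progeny confirms. A grain with a new mutation gains no restoration advantage, and there is no reason to budget for substitute restorers.

The ordinary procedure therefore applies. List the insertions present in the father and absent from the mother, and take those found in every fertile offspring. Assay their sterile siblings by PCR to remove insertions that all progeny inherited. Then map the remaining markers in a larger family, interpreting occasional verified mismatches as recombination between marker and gene.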